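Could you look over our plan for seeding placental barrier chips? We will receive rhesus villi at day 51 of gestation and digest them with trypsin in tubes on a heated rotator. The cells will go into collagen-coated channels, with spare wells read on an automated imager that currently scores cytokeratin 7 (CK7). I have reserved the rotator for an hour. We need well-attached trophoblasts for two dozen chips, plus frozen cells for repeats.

Most people would first collect about three digests, stop to avoid fibroblasts, and accept a high CK7 score. That risks seeding sparse, poorly adherent cells while discarding the good ones. Useful trophoblasts can emerge mainly between minutes 50 and 200 of digestion, so extend your booking to most of the day.

1. Begin at 37 °C with the rotator off. Use 0.1% trypsin for 10 minutes, then 0.2% for 10 minutes. Switch it on for a third digest of 30 minutes in 0.2%. Reserve these harvests as a comparison sample, away from your chips.

2. Carry out five further rotating digests, each for 30 minutes in fresh 0.2% trypsin. This is the step that matters most. Let the tissue sink each time, take off the liquid and bring it to 10% serum.

3. Pellet the cells. Digests 4–8 will normally form one pool, but keep individual rounds apart on your first run.

4. Filter through gauze and nylon mesh, centrifuge on a 30%/65% Percoll step gradient for 20 minutes, and wash the interface cells.

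5. Seed collagen-coated channels and imaging wells, including wells for the early sample. Freeze the surplus late cells in 10% DMSO.

6. At 24 hours, stain for CK7, vimentin and nuclei. Have the imager classify 100–200 cells per field and report 100 × (CK7-positive − double-positive) / total nuclei. Require at least 90%.

Your present imaging rule would probably pass both samples. With vimentin included, expect perhaps half of the early cells to be excluded as double-positive, while the late cells should show little stromal contamination after the gradient and plating.

Support for this timing comes from a single laboratory, and your rotator or enzyme lot could shift it. Use the separate fractions from that first run to choose a pool by purity, yield, attachment and recovery from freezing. End future runs where cell numbers decline or vimentin-only cells begin to accumulate.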